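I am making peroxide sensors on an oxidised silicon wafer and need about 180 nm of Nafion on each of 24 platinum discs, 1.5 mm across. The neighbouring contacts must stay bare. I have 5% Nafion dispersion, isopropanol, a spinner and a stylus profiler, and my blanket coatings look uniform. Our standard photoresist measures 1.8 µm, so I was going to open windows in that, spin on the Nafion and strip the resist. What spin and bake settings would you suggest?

Change the resist before tuning anything else. Start with 15–20 µm, about a hundred times your final film.

Your 1.8 µm looks generous beside 180 nm, but the Nafion arrives as a liquid. Its wet thickness is roughly the dry thickness divided by the solids volume fraction. The mixture below is about 0.3% solids by volume, so your film corresponds to 0.18 µm / 0.003 = 60 µm of liquid. A low step probably stays submerged until late in drying, encouraging a continuous sheet that tears or drags pads away. Tall walls emerge while the liquid can still flow, leaving each disc its own pool.

1. Pattern your windows in 15–20 µm of AZ 4620 or a similar thick resist. Prepare a coupon too, including your smallest features.
2. Mix one part 5% dispersion with five parts isopropanol, giving about 0.83%. Alcohol can attack resist, but this mixture has worked with thick layers.
3. Spin at 750–1000 rpm for 3–10 seconds.
4. Cure in a convection oven at 120 °C for 20 minutes to promote bonding. Expect about 60–420 nm.
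5. Establish the liftoff solvent, soak time and agitation on the coupon, confirming that the baked resist still strips.
6. Measure thickness on the patterned discs, since wells may hold more liquid than your blanket wafers, and adjust dilution or speed. Profile the edges for rims and count missing or bridged pads before processing the wafer.

If Nafion bridges the walls, deposit less before you consider thinner resist.

This advice rests on one laboratory's experience with devices at millimetre scale and above. The drying explanation is plausible, but the minimum resist height is unknown and thin resist is not proven to fail. Your discs are in the supported size range. Check again if you shrink them, especially towards the height of the resist.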